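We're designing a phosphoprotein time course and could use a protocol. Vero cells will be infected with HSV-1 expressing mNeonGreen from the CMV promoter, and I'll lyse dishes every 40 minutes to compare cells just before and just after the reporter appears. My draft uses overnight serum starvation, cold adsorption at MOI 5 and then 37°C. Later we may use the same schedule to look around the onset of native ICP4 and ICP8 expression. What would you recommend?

The main thing to change is the temperature after adsorption. At 37°C, cells turn green over more than three hours even when nearly all are infected, and the middle half alone need roughly an hour. Your "before" and "after" dishes would each contain both kinds of cell. Even aligning genome release at the nucleus leaves considerable spread, possibly because much of the variation arises after that step.

For the reporter experiment, proceed as follows:

1. Drop the starvation. It gives no detectable extra synchrony under the conditions below.
2. Adsorb at MOI 20 for one hour at 4°C. Dose is the smaller lever: at 37°C, going from 5 to 20 pulls the earliest and median onsets together but leaves the middle half almost as wide.
3. Add prewarmed medium to reach 39°C quickly, and hold that temperature until lysis. This tightens onset and leaves the median nearly where it was, so your sampling window can stay put.
4. Lyse a 39°C mock alongside every infected dish, because heat can change host signaling.
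5. Watch a companion dish to see how much mixing remains at each harvest.

This works for a CMV-driven reporter in Vero cells at MOI 20. Whether it helps ICP4 or ICP8 is an open question, since the CMV promoter responds to heat in its own right. Before that follow-up, infect replicate wells at your dose at both temperatures and image every ten minutes, preferably with a reporter under the relevant native promoter.

If virtually all infected cells come on within a 40-minute span at 37°C, use 37°C. If only 39°C gets them there, confirm by single-cell RNA staining that native transcription starts more evenly before switching, because a brighter signal can pass for better timing. Otherwise, spread the harvests out or move to a single-cell readout.

Reserve 37°C as well for any question about stress or antiviral responses at normal temperature. For the present series around reporter onset, run MOI 20 at 39°C.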